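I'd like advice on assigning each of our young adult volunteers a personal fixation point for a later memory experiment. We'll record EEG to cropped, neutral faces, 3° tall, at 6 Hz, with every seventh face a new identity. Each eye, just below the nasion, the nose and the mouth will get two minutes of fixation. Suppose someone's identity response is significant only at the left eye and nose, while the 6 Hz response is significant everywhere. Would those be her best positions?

You couldn't conclude that. With 3° faces the identity response is weakened, and a patchwork of passes and misses is what most young adults produce. Noise can decide which positions cross the threshold. The steady 6 Hz result confirms visual synchronization, which almost always persists even when the identity response is missed.

Do the mapping with faces 6.7–12° tall, and set aside any size at which most volunteers fail somewhere. At each position, pool the occipitotemporal electrodes and sum identity harmonics one through nine, skipping the seventh. Test for z > 1.64 against neighboring bins, and subtract those bins' mean to obtain a baseline-corrected amplitude.

Judge preference from these amplitudes. Take the median of her five values at that size, then the median of their absolute deviations from it. Flag a position if it exceeds her median by more than 2.5 × 1.4826 × that median deviation. Then record again, because noise can imitate a preference at larger sizes too.

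Assign a personal point only when the same position is flagged again. Otherwise, have her fixate just below the nasion.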